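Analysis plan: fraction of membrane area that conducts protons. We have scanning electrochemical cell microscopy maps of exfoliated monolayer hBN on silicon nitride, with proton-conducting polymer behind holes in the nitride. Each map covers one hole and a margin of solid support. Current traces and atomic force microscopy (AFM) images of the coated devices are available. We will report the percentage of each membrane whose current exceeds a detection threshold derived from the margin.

A threshold built from the whole margin could understate the conducting area. Protons can cross supported hBN at a wrinkle and follow the cavity beneath it to a hole, probably through trapped water. Even a few such pixels raise the blank's mean and spread, hiding weakly conducting membrane.

We will therefore trace wrinkles before setting any threshold. Ridges a few nanometres high will be followed through the AFM height and adhesion images, including to holes outside the current map. The blank will contain only flat supported pixels more than a meniscus width from ridges and rims. It should sit at instrument noise.

Using settled currents from properly wetted pixels, we will set the threshold at the blank mean plus three standard deviations. The conducting percentage is 100 times the number of over-hole pixels above threshold, divided by all valid over-hole pixels.

Supported activity that follows a ridge to a hole will be reported separately as probable transport. Unconnected activity will prompt checks for leakage or damage. Evidence for these channels is sparse, so each device's overlay must show whether any are present.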